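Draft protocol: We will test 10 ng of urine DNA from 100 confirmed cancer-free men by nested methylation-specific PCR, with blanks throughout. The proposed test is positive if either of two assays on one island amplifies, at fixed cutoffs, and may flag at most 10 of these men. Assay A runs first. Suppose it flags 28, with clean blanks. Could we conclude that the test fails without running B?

Comments: Carryover is the obvious concern with nested PCR, but clean blanks argue against it.

You would be judging a pair by one member, with little template. That can mislead, because tests needing different scarce molecules can disagree. In urine, assays on separate regions and strands often flag different men, probably for this reason, so both detections and false positives accumulate.

Your question, however, needs only a lower bound. Under an either-positive rule, B can add to the 28 but cannot remove any. No degree of overlap could bring the count down to 10.

1. Run A as drafted.
2. If it flags 28, report specificity of at most 72% in these men.
3. Reject the test at these cutoffs, without running B.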